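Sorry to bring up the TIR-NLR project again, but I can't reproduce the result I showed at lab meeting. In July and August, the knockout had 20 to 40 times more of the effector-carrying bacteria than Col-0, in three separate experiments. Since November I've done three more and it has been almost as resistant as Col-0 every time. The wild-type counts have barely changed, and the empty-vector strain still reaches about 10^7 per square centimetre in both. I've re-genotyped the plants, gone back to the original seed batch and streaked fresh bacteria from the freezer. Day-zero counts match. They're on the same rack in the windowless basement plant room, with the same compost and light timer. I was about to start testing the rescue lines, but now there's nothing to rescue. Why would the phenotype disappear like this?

My best bet is that the room is cooler now, since even basements follow the seasons. Your knockout may have a backup receptor that works in the cool but fails with mild warmth, while Col-0 copes either way. Two degrees can be enough: Col-0 rps4 mutants can be resistant at 22°C yet susceptible at 24°C, partly because the heat-sensitive gene SNC1 compensates when cooler. That varies between labs and may not apply to your receptor, so test it. If your gene is RPS4, the RRS1B/RPS4B pair is another candidate backup.

Humidity comes next, because winter heating dries the air and humid conditions can weaken resistance. Steady empty-vector counts don't exclude either, as that strain doesn't trigger this recognition.

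- Put a temperature and humidity logger at leaf height, and ask facilities for summer records or ventilation changes.
- Split one sowing between 22 and 24°C, at least three days before infiltration, widening to about 20 and 25°C if they look alike. Avoid 28°C and above, where Col-0's resistance can fail too.
- At each temperature, dome half the plants after the leaves dry, checking that the domes don't add heat.
- Count both strains in both genotypes on day three, using six plants per group and a couple of rescue lines if space allows.

If warmth or doming restores the gap, make that your standard condition for testing the rescues. If neither does, grow plants warm from sowing, then check for dimmed lamps or fungus gnats and thrips, which can alter defences. Knocking out the backup receptor is the longer-term fallback.

Three consistent summer experiments are unlikely to be a fluke, so keep those rescue lines.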